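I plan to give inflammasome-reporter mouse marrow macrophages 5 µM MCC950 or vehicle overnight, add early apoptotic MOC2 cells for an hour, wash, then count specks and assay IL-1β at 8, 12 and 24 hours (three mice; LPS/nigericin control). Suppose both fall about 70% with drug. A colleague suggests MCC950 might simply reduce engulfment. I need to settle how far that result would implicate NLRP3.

ASC specks can be nucleated by several sensors, so the attribution rests on MCC950's selectivity. At 5 µM it inhibits NLRP3 while sparing AIM2 and NLRC4. For reduced engulfment to explain the result, uptake would have to fall by roughly 70%. MCC950 binds NLRP3's NACHT domain, and apoptotic-cell recognition and uptake use separate machinery, so there is little reason to expect that. Feeding also ends hours before the first readout, leaving little room for an indirect effect of inflammasome output on uptake. Provided the nigericin response is blocked, parallel falls in specks and IL-1β are good pharmacological evidence that most of this response depends on NLRP3.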